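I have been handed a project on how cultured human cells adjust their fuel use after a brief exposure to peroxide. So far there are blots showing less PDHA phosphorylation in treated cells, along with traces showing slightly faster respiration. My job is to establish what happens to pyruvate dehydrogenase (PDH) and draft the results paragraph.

Most people would start by quantifying the bands and calling the loss of inhibitory phosphate activation. With peroxide present, I should expect inhibition instead. Reversible oxidation of three cysteines on the DLAT subunit can outweigh dephosphorylation, while glutamine use pushes respiration up.

Above all, I need a direct activity assay, normalized to protein. I will match cell density and timing, isolate mitochondria with phosphatase inhibitors, and leave out reductants that could undo the inhibition.

In parallel lysates, I will block free thiols with N-ethylmaleimide, reduce with DTT, and tag with PEG-maleimide, clearing each reagent before the next. DLAT bands that shift only after DTT will indicate oxidation. A deficit that survives dichloroacetate would argue against phosphorylation, and resistance in the triple cysteine-to-serine mutant would be my strongest evidence of cause. I will also repeat the respiration with glutaminase blocked.

Not every lab sees this pattern, so my own assay must decide. For now I will write, "Peroxide lowered inhibitory PDHA phosphorylation; activity was not measured and may have fallen through DLAT oxidation."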